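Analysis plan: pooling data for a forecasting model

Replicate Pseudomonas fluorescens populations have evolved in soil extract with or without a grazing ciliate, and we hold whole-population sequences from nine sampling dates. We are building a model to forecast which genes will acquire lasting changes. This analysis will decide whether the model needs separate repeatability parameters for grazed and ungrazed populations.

The decision will rest on mutations that persist. Genes contributed by one-date detections are often private to a population, so pooling all calls could make one treatment seem less repeatable and prompt a needless parameter. Frequency filtering and chance-overlap correction will not prevent this.

1. After excluding ancestral, synonymous and rare variants, we will count detection dates per mutation per population, before merging into genes.
2. We will build complete gene sets and sets restricted to mutations detected at least twice, without requiring fixation.
3. For each version, we will report the treatment difference in mean pairwise J = |A∩B|/|A∪B|, tested by permuting population labels.
4. We will check whether the number of genes removed tracks grazing, depth or batch.

A gap that survives will support separate parameters. If it shrinks towards zero and the less similar treatment lost more genes, transients will be the probable explanation, although nonsignificance will not establish equality. The size of this effect is poorly documented, so we will judge it from our own data. We will also try restoring high-frequency mutations first seen on the last date, which had no opportunity to recur.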